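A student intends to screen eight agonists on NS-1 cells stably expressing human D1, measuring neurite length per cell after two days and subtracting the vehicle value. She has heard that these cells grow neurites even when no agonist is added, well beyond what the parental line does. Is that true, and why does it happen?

Yes. The cells make dopamine, which activates their introduced receptor.

Let L(d, a) be neurite length with endogenous dopamine d and added agonist a. Her subtraction gives L(d, a) − L(d, 0), which measures only what the agonist adds to existing stimulation.

She needs d to be small in both terms. An antagonist would obstruct her agonists too, whereas reserpine depletes dopamine and leaves D1 available. Therefore:

Response = length(reserpine + agonist) − length(reserpine + vehicle).

She should use 10 µM reserpine, read at 48 hours, and include 10 µM SKF81297 as the positive control.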